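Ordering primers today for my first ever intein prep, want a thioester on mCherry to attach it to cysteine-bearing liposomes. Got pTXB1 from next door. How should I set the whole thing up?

Clone mCherry between NdeI and SapI with no stop codon, so it runs directly into the GyrA intein. Copy the primer tails from the pTXB1 manual, since SapI cuts outside its site, add six spare bases at each end and check your insert for both sites. I'd add a short flexible linker ending in glycine, which ligates well and tends to suffer less cleavage in the cells than lysine, mCherry's own last residue. Glycine can release slowly in some constructs, so check a small prep first and order an alanine primer as a backup.

Grow a litre of BL21(DE3) or ER2566 to an OD of 0.6 and induce with 0.3 mM IPTG overnight at 18 °C. Lyse in 20 mM HEPES, 500 mM NaCl, pH 7.5, without DTT or mercaptoethanol. Load onto 10 mL of chitin resin, wash well, flush with 200 mM MESNA in strongly buffered HEPES at pH 7.4 and leave overnight at room temperature. If the resin stays strongly pink after elution, cleave for longer. Use the thioester promptly or snap freeze it, since it hydrolyses.

Try 50 µM protein overnight at pH 7.2 with 50 mM MESNA and liposomes carrying 2 to 5 mol% cysteine lipid, ideally on a PEG spacer. That cysteine needs both its amine and thiol free. Add 20 mM MPAA if coupling is slow. Separate by flotation or size exclusion, with cysteine-free liposomes as a sticking control.

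Boiled mCherry partly breaks at its chromophore, so expect extra gel bands.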